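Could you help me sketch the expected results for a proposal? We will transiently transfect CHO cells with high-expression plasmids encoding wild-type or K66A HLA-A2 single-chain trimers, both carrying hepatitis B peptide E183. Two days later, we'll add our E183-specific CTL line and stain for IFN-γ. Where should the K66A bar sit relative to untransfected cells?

That depends on whether one small alteration prevents recognition or merely makes it inefficient. Given enough opportunity, inefficient processes yield plenty. A methyl group on one DNA strand, for example, only partly protects against overnight cutting by the enzyme Eco72I, although why is unknown.

Your targets offer many copies of the altered ligand, and CTL probably need few productive encounters. Draw the bar above background, because this line still recognises K66A. Subtracting it would discard real signal. I can't predict its height, especially as K66A can reduce surface display even with the peptide attached.

For a flat bar, use V152E. Unlike several neighbouring substitutions, it abolishes this line's response, and it silences a Gag-specific receptor too. Check for background CD107a, IFN-γ and TNF at three hours, then confirm in high-expressing stable clones matched to wild type.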